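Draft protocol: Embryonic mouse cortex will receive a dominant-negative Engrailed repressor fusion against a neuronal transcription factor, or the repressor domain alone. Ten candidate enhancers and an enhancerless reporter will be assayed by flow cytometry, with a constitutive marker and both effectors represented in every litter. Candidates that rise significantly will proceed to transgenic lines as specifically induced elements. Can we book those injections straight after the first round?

Comments: Litter differences are covered, since each litter receives both effectors.

The schedule, though, commits expensive work on the strength of any increase. Where an intervention raises readouts indiscriminately, that filter passes bystanders along with true responders, and a nearly silent blank may give no warning. Here you could spend months breeding lines for enhancers with no particular response to this factor.

In chick retina, a Onecut1-Engrailed fusion can elevate unrelated enhancers about 2- to 4-fold relative to the repressor alone, a rise that enhancerless reporters can miss. It may reflect increased differentiation or nonspecific activation. Cortex might show something similar, so allow time to find out.

1. Choose an enhancer from an unrelated cortical cell type, with neither enhancer nor cell type specifically controlled by your factor.
2. Clone it into the same backbone and confirm countable signal at harvest.
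3. Run it beside the candidates under both effectors, with about four embryos per condition, in two independent rounds.
4. Divide each candidate's fusion-to-control fold change by the reference's.
5. Book injections after the second round, only for candidates that rise significantly and give a ratio clearly above 1 in both.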